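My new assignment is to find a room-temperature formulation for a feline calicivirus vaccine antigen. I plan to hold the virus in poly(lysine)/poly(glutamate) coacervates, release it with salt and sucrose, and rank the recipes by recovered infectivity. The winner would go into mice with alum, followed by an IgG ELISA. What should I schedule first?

The mice need to come first. Porcine parvovirus carried in these coacervates, partly released with salt and sucrose and injected with alum, raises less IgG in mice than free virus, even when unheated and infectious. Calicivirus may differ, but that is reason to check. Free antigen in release solution will show whether the solution alone weakens the response, before I consider changing polymers. I will compare unheated coacervate material with that control and with free antigen in buffer, matching antigen and alum doses, and let IgG decide what advances to storage testing.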